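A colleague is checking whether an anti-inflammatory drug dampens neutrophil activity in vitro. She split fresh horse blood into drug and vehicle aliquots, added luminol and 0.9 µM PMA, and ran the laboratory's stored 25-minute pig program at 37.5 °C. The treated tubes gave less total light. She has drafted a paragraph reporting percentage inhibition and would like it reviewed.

The blood came from horses, but the program was written for pigs. Pig blood peaks roughly 10–15 minutes after stimulation, while horse blood at this dose and temperature takes about 50–60 minutes. Her totals therefore probably cover just the early climb. Over that stretch, a drug that postpones the burst can look identical to one that shrinks it, so the percentage cannot yet be interpreted.

She should plot each tube against time and see whether its highest value lies at the end. If so, the experiment needs repeating with fresh blood, read at 5-minute intervals for 90 minutes or more, in the dark and alongside unstimulated controls. Because the equine timing is not firmly established and the drug might shift it, she should first verify on a few samples that both treated and vehicle traces pass their maximum and decline, continuing longer if necessary.

She can then compare complete curves, keeping aliquots paired within each horse, and describe any delay separately from any loss of output.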